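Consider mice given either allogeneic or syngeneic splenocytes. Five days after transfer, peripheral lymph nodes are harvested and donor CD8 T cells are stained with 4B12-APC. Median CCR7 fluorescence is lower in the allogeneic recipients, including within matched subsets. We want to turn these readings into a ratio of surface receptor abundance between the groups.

Let a cell carry R surface receptors, with a fraction f hidden from 4B12 by bound chemokine, chiefly CCL19. After subtracting fluorescence-minus-one background, its signal is approximately

S(mock) = kR(1 − f),

where k is the signal per detected receptor. A ratio of group signals thus equals the receptor ratio only when f is equal in both, which inflammation makes doubtful.

Removing ligand without harming the receptor brings f near zero, giving

S(acid) ≈ kR, and hence f ≈ 1 − S(mock)/S(acid).

The ratio we want is therefore S(acid, allogeneic)/S(acid, syngeneic).

To obtain these terms, halve each recipient's chilled suspension. Mock-treat one half and expose the other to ice-cold 0.2 M acetic acid with 0.5 M NaCl. Neutralize at once in excess cold buffered medium, wash twice and stain both alike.

The derivation assumes complete, harmless stripping, and experimental support is narrow and varies between laboratories. Verify it by finding the shortest exposure, around 15–60 seconds, that reverses cold CCL19 loading while preserving viability, lineage markers and unloaded cells' signal. Report both signals and treat f as a rough index. Internalized receptor contributes to neither measurement.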